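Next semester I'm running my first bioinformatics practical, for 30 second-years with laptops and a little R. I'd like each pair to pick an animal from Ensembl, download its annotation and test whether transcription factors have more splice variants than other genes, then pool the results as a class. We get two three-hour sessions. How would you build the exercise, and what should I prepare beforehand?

I'd have each pair get one species working in session one, then tackle confounding and pool results in session two. The main lesson is that annotated transcript counts reflect how well a species has been studied as well as its biology.

Beforehand, I'd prepare these:

- Choose about 18 well-annotated vertebrates from one Ensembl release, checking that transcript counts vary enough to analyse and tail off gradually. Atlantic salmon in release 112 stops at ten per gene, possibly a technical cap, which could shrink differences between groups. If a species stops abruptly, swap it, or label its top count "this many or more" and have that pair test with and without those genes in both groups.
- Make transcription factor lists from AnimalTFDB, or from orthologues of one human list, and check that the IDs match.
- Save the GTFs and small per-gene tables locally, in case wifi or laptop memory fails.
- Write an R Markdown template with gaps, test it on every species, and send installation instructions for tidyverse and rtracklayer a week early.

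In session one, allow 30 minutes for introduction, 90 for importing and counting transcripts per protein-coding gene, and 60 for plots and a Wilcoxon test.

In session two, pairs fit a quasi-Poisson model of transcript count on transcription factor status, with and without log gene length. They enter the ratios and confidence intervals in a shared sheet for a class forest plot. Leave 45 minutes to discuss annotation bias and why related species aren't independent replicates.

Demonstrate on human, recruit a helper or two, and hand out checkpoint files so that stuck pairs can rejoin.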